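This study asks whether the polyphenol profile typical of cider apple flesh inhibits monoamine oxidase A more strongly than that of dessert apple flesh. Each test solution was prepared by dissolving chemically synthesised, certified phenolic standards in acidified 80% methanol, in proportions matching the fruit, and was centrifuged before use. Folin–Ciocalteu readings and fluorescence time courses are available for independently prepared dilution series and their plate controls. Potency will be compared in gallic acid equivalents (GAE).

Inhibition will be attributed directly to the phenolic mixtures, subject to the ordinary assay controls. Such attribution is unsafe for solutions extracted from apple flesh, because thaumatin-like protein can survive acidified methanol and centrifugation, and the protein fraction inhibits monoamine oxidase A. Those samples need a gel check and separation first. The present solutions were made from synthetic standards and never contained fruit tissue, so there is no source of apple protein. No protein check or fractionation is planned.

1. The GAE of each stock will be read from the gallic acid calibration curve after subtracting the solvent blank. Well concentrations will be calculated from the dilution factors.

2. Initial rates will be taken from the linear part of each time course, and the corresponding rate without enzyme will be subtracted.

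3. Wells containing reaction product and test mixture will be examined for fluorescence quenching. Where quenching occurs, rates will be converted using the product response at that mixture concentration.

4. Activity will be expressed as a percentage of the vehicle control containing the same amounts of methanol and acid. A plate will be accepted only if its reference inhibitor falls within the laboratory's established range.

5. A four-parameter logistic curve will be fitted to each independent series. Where inhibition does not reach 50%, the IC50 will be recorded as above the tested range.

6. The two profiles will be compared on log IC50, with the independent preparation as the unit of replication. The result will be given as a potency ratio with a 95% confidence interval.

7. Potencies will be reported both in GAE and as total molar concentration from the weighed amounts, because individual phenolics respond differently to the Folin reagent.

Conclusions will apply to these defined mixtures in vitro and will not be extended to whole fruit extracts or to dietary effects.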